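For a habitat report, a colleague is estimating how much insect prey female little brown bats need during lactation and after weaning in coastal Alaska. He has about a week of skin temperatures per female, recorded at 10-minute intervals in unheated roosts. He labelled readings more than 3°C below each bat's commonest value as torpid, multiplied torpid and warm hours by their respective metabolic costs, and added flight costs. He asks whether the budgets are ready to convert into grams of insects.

Rebuild each female's torpor threshold from readings that are demonstrably warm before converting anything. A bat in a cool roost can stay cold for days, making her commonest value a torpid temperature. Cold hours are then charged at the much higher cost of staying warm, and her food requirement is inflated. This is especially likely after weaning, so the contrast between stages is distorted too. Readings taken at emergence are no safe substitute, because skin may still register cold then.

The budgets should be redone in this order.

1. Combine all valid, calibrated readings for each female. Working day by day could leave no warm spell to draw on.
2. Take her 80th percentile and subtract 3°C. For example, 34°C gives a threshold of 31°C.
3. Overlay both numbers on her trace, and compare thresholds between stages. The percentile is trustworthy only if she was warm for more than roughly a fifth of the record. Thresholds of about 29°C or less, or prolonged cold periods labelled warm, mean that it has failed.
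4. Assign torpor wherever at least two readings in a row are under the threshold.
5. Total those minutes from final return to next departure, using midnight to midnight when she skips a night out. Remove days with more than 60 minutes missing, and note each daily minimum.
6. Retain females with failed thresholds, but flag their torpor hours as lower bounds and their roosting costs as probably too high.
7. Recompute energy use, then divide by the usable energy per gram of insects.

Neither the percentile nor the margin has been validated physiologically. He should present a range of prey estimates using a higher percentile, alternative margins and only the unflagged females, and check that daily minima support the same difference between stages. A female with no warm readings cannot be given a dependable budget from any percentile.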